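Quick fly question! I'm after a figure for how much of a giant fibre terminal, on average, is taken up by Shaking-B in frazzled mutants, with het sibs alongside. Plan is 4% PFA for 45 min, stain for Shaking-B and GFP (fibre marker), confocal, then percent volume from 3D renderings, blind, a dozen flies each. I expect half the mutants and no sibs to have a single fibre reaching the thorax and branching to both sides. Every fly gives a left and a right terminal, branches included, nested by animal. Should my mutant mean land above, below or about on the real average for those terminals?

Let's count what goes into the mean. Twelve mutants give us 24 terminals, roughly twelve from six flies with two fibres and twelve from six flies with one branching fibre. The branched class supplies half the flies and half the terminals, so averaging by fly or by terminal gives the same answer. Nesting handles the correlation between sides.

Could sharing one neuron's Shaking-B between two branches drag us low? Suppose, purely for illustration, that ordinary mutant terminals are 8% occupied. If a branching cell has a fixed supply and builds two full-sized terminals, each might hold 4%, and we would measure a mean of 6%. But the real average of those terminals would also be 6%. If supply keeps up, both figures are 8%. Any dilution is a property of the terminals we set out to describe. Dropping the branches, or counting each branching neuron once, would give 8% or about 6.7% in the limited-supply case and answer a different question.

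Then we can ask whether the staining and imaging keep up. Terminals are several micrometres across, against a confocal resolution of roughly 0.25 µm laterally and 0.7 µm axially, so GFP outlines them well. Forty-five minutes in 4% PFA is ordinary for tissue this small and gives us no particular reason to expect lost signal. Junctional plaques are thinner than the resolution, so our percentage has the usual meaning of volume occupied by staining, which exceeds the literal volume of protein. With unsaturated images and consistent thresholds and terminal boundaries, that definition applies equally to branches and ordinary terminals.

We should expect the mutant mean to land about on the real average Shaking-B-positive fraction for those terminals. Keep both sides from every fly, branches included, and nest by animal as planned.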